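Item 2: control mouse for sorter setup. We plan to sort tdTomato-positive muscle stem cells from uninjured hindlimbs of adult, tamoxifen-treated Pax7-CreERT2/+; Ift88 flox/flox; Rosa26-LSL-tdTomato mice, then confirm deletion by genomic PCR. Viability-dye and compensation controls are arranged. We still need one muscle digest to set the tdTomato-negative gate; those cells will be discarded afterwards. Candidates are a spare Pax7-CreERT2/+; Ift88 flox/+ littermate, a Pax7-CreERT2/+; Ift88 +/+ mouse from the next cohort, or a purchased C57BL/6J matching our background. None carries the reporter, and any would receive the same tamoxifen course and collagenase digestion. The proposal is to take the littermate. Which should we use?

These cells have one job, which is to show how bright a muscle digest looks in the tdTomato channel when no tdTomato is present. The habit of matching control genotypes closely comes from phenotype comparisons, where Cre insertion, gene dosage and background can all change the outcome. Here nothing biological will be compared, so those differences matter only if they shift background fluorescence enough to move a gate.

The littermate will lose one Ift88 copy in its stem cells after tamoxifen. That might give me pause in a study of cilia or regeneration, but I see no plausible route from there to autofluorescence approaching the brightness of Rosa26-driven tdTomato. Injury could raise background by bringing in macrophages and debris, but the hindlimbs being sorted are uninjured. Tamoxifen and collagenase could affect cell condition, but both are matched, and the viability dye will exclude dead cells.

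A reporter-free control also assumes that the negative cells in the real sample resemble cells with no reporter at all. An unrecombined stop cassette can allow faint expression, so that may be only approximately true. However, recombined cells are normally far brighter, and the experimental digest will display its own abundant negative population beside them. All three candidates lack the reporter anyway, so changing mice would gain nothing on this point.

Could the littermate's wild-type Ift88 allele confuse the deletion PCR? Its cells are discarded after setup, so they supply none of the material being tested. Whether tdTomato-positive cells have really lost both floxed copies is a separate question, which the planned PCR addresses and the choice of gating mouse cannot affect.

Waiting for the next cohort would cost time, and buying a C57BL/6J would add expense and acclimation, in each case to draw essentially the same gate. Use the spare littermate as proposed.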